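A psychologist would expect partners who press their buttons almost simultaneously to be anticipating each other. But two people simply racing after the same cue also press together, because fast reactions are much alike. A count of wins therefore makes hasty pairs look well coordinated.

An immunologist might likewise take bacterial material in the colon wall as proof of leakage. Healthy green monkeys carry as much as some infected macaques despite an intact lining, possibly because their cells hold on to it. In each case, a group scores highly for a reason the score was never intended to capture.

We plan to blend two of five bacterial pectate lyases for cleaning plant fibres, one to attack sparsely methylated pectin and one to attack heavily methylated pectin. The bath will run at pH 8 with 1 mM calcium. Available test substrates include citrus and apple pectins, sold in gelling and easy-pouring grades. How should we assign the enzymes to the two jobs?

The test materials vary along two axes, and a response to either feeds the same number. Easy-pouring pectins probably have shorter chains, and several lyases tend to cleave shorter products faster. Shortness could thus inflate rate as haste inflates wins, or as species background raises staining. If the heavily methylated substrate is also short, the wrong enzyme may get that job.

Unlike players, pectins can't be asked to change their habits, so we must select them. Chain length sometimes predicts activity better than methylation, and the association needs checking for each enzyme. Measure size by size-exclusion chromatography, verify methylation, and choose three comparably long pectins near 0, 55 and 80%. Fit saturation curves over 0.01 to 2 mg/mL, since methylation often changes Km far more than Vmax and a preference may vanish or reverse with concentration. Pair the enzymes whose curves complement each other, then test that blend on fibres.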